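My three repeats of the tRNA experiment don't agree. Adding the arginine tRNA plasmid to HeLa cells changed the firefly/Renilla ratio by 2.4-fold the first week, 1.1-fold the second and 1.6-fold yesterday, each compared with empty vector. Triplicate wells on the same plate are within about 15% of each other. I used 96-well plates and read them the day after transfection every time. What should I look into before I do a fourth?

My best bet is that cell state or transfection efficiency differs between weeks, since tight triplicates argue against well-to-well error. First compare the raw firefly and Renilla counts across runs, then consider these causes.

1. Transfection varied. Low counts in both channels in the 1.1-fold run would point here. Seed about 10,000 counted cells per well from a subconfluent flask at similar passage, and fix the complexing and harvest times.
2. The DNA differed. Triplicates from one mix share its errors. Check whether preps changed, requantify them, look at them on a gel, and aliquot one reporter premix for both conditions.
3. Renilla is moving the ratio. If your tRNA is scarce in HeLa, adding more may raise even codon-optimised Renilla and hide part of the firefly gain. Check each luciferase against total protein, and trust the ratio only if Renilla stays flat across tRNA doses. Keep total DNA at about 100 ng per well, with 2 to 5 ng Renilla.
4. The reading was unreliable. Look for counts near background or saturation, use fresh substrate, and lyse for 15 minutes with shaking.

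For the fourth run, try three tRNA doses with two independent mixes each, plus Renilla without firefly at each dose. Add a firefly lacking the matching arginine codon if you have one, though it may still respond through wobble decoding. If the scatter persists, put both luciferases on one plasmid or try 48 hours.

All three results point upwards, with a geometric mean of 1.6-fold, so a modest real effect is plausible. Plan five or six runs and analyse log ratios paired by experiment.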